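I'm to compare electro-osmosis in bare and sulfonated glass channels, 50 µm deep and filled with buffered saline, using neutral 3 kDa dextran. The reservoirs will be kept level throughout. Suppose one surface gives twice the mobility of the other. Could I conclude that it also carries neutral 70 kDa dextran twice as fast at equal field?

Siphoning would be the usual objection, but level reservoirs remove the pressure head. That leaves the jump from a small tracer to a large one, which is risky wherever pores can sort molecules. Bigger dextrans can lag in gelatin and lead in gelatin with polyacrylate, probably for that reason. Results differ among labs, so in gels I would check each size.

These channels, however, contain only liquid. Even the larger dextran is only about ten nanometres across, thousands of times smaller than the depth. Beyond a very thin layer at the wall, electro-osmotic flow is uniform, and both molecules ride along with it. This is the textbook setting for a neutral marker.

I'll use the 3 kDa tracer alone, and a twofold result will apply to the 70 kDa dextran too.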